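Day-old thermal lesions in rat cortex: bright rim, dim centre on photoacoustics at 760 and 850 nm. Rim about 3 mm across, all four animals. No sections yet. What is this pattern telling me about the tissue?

Most likely you have a coagulated, unperfused core surrounded by congested vessels and small haemorrhages, which is typical a day after heating. The 3 mm ring probably approximates the injury boundary, with the necrotic core somewhat smaller.

However, coagulated blood can be bright at these wavelengths, so imaging effects could also explain the centre:

- Limited bandwidth and viewing angle can make a solid 3 mm absorber look hollow, particularly with a high-frequency linear array.
- Coagulated brain scatters more light, which may starve the core and leave it dimmer than its surroundings. This doesn't always happen, so if you can image your next lesion forming, check whether the central signal rises and then falls while heating continues.
- Surface blood absorbs light, which would make the lesion dim progressively with depth.

The quickest check is to image a uniform 3 mm ink and agar inclusion at the same depth and settings. If that also looks hollow, relax the high-pass filter and don't interpret the dim centre yet. Power Doppler showing a central flow void would support an unperfused core. A rim with a higher energy-corrected 760/850 ratio than the opposite cortex suggests deoxygenated, pooled blood, while a lower ratio suggests hyperaemia.

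To settle it, section one brain in the imaging plane straight after scanning. Photograph the fresh face for haemorrhage, then use TTC on one side of the cut for viability and H&E on the other.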